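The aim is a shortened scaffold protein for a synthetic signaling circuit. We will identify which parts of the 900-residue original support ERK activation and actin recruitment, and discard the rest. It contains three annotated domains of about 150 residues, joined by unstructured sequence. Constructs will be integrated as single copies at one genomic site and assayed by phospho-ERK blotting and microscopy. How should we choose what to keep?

Comments: Variable copy number would ordinarily cloud these comparisons, but single-site integration removes it.

The risk lies in turning losses of function into a parts list. When a long stretch is removed, an element beside it may stop working too, although the protein is made and performs its other tasks. Dropping whole domains could thus make one seem to carry ERK activation while actin recruitment reassuringly persists. You might keep that domain and throw away the neighbor that does the work. Establish what is both required and sufficient first.

1. Shorten one isoform progressively from each end, and test whether tagged fragments lacking a suspected domain work alone.
2. Scan that domain and both flanks with abutting deletions of 10 to 25 residues, subdividing any that lose activity.
3. Give each essential stretch a scrambled replacement of equal length. Read ERK and actin separately, since one may need only distance where the other needs sequence.
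4. For each activity, keep the smallest active fragment containing the required stretch, and preserve the length of probable spacers.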